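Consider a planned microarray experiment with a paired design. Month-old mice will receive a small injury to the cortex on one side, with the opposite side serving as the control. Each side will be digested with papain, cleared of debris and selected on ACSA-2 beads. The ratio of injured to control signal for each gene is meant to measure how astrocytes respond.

An array measures RNA from every retained cell. Thus signal = (1 − f)a + fb, where f is the oligodendroglial RNA share, and a and b are astrocyte and oligodendroglial expression. When a is zero and b is constant, your ratio becomes f(injured)/f(control), which pairing cannot cancel.

In juvenile mouse forebrain, sparse data indicate that about a third of selected cells can bear the oligodendroglial marker O4. Anti-O4 beads remove most of that signal, though myelin RNA can linger. Stain pilot eluates from both sides, and if intact O4-positive cells are common or unequal, deplete both before selection.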